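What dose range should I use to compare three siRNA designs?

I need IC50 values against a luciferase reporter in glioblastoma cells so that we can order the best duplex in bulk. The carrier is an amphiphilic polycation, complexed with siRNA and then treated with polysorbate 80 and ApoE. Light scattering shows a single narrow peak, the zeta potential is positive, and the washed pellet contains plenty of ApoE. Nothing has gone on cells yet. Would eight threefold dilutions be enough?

Ordinarily you would accept those quality checks and start diluting, but they cannot tell you whether the siRNA enters cells. Polysorbate 80 precoating comes from solid nanoparticles. On polyplexes it can wipe out uptake while leaving size and charge normal and increasing bound ApoE. You could get three flat curves that say nothing about your designs.

Remake the complexes without surfactant. Let polymer and siRNA assemble for 30 minutes in 10 mM HEPES, pH 7.2, then give them an hour at room temperature with ApoE, initially at 12.5 µg/mL.

Few polymers have been examined, so run a pilot on yours. In a 24-well plate, apply 50 pmol labelled siRNA per well for 24 hours without serum. Compare the new preparation, your current one, volume-matched uncoated complexes and free siRNA by flow cytometry after trypan blue quenching. A strongly hydrophobic carrier may gain substantially from direct coating, while PEI gains little.

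Once you also see luciferase knockdown, eight threefold dilutions from your highest nontoxic dose make a sensible first pass.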